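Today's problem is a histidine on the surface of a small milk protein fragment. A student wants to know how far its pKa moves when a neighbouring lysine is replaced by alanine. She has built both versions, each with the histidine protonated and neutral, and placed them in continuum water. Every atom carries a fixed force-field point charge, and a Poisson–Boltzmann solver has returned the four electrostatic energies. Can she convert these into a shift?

Such energies come from solute charges polarizing the dielectric around a cavity. In quantum calculations, some electron density spills outside that cavity. This is why unfitted amino acid pKa values with UAKS cavities and a computed water/hydronium reference are better obtained by D-PCM with escaped-charge compensation. But look at her charges. They are points on atoms, all inside the boundary, so nothing escapes. She can proceed as usual: subtract the original fragment's deprotonation energy from the variant's, in kcal/mol, and divide by 1.364 for the shift at 298 K.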